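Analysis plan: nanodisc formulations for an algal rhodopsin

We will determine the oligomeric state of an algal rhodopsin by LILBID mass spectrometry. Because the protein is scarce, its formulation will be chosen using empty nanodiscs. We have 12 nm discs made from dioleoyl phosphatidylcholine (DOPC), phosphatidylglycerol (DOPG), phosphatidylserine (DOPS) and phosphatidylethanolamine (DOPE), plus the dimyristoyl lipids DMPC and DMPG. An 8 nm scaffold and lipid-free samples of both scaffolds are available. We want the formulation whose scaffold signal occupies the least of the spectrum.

DMPG will be the lead candidate. Ranking by salt bridges and hydrogen bonds would favour PC as the easiest lipid to shed, but those interactions do not predict what stays on the scaffold. We expect DOPC, DOPG and DOPS to tie, DMPC to remain nearly as high, and DMPG to leave about half as much. We will also prepare 8 nm DMPG discs, which should retain a few lipids fewer.

1. We will assess every preparation by size exclusion and exclude heterogeneous ones. Pure DOPE is a non-bilayer lipid that assembles poorly, so a low count from it will not be read as weak binding. Scaffold trimers or tetramers in a spectrum will also flag doubtful assembly.
2. We will record negative-ion spectra in 50 mM ammonium acetate near pH 7. Laser energy will be increased until scaffold monomers with resolved adducts appear, then kept constant.
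3. After converting to a mass scale, we will measure full widths at half maximum and compute N = (width of lipid-bearing monomer − width of bare scaffold) / lipid mass. N describes spread. The true mean, calculated as centroid shift divided by lipid mass, will be reported separately and need not agree with it.
4. We will check the estimates against resolved adduct peaks. Formulations within one or two lipids will count as tied unless replicates separate them.
5. We will reconstitute the rhodopsin in the formulation with the narrowest peak that can accommodate it. Its activity will be confirmed in that lipid, since headgroups can change both function and oligomeric state.

Our expectations derive from empty discs on a single instrument, without error estimates, so our own replicates will take precedence. DMPG and DOPG differ in both chain length and saturation, and we will not credit either feature alone. We will not extend the ranking to electrospray, positive-ion mode or specific lipid sites on the rhodopsin.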